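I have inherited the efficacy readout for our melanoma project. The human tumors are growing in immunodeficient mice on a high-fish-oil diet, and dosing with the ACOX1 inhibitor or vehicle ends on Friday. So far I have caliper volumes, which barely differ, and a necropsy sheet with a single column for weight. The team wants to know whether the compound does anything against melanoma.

I can't trust bulk here. With fish oil, ACOX1 inhibition can deplete cancer cells while fluid, necrosis and possibly stroma apparently preserve size. That rests on limited carcinoma evidence, so I'll compare composition between arms. Normally I'd score pan-keratin, but melanoma generally lacks it, so I need a human-specific marker. I'll scan whole sections blind, scoring positive cells with intact nuclei outside necrosis. Their area divided by total tissue area, including necrosis and stroma, times drained tumor weight gives my primary endpoint. Volume and weight alone become secondary.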